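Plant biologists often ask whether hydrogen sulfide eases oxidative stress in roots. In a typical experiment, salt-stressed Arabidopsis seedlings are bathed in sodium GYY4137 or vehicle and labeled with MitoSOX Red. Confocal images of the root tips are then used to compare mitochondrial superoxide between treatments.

Keep the donor out of the labeling bath. GYY4137 can quench MitoSOX, so dark roots may reflect disabled dye while superoxide is unchanged. Treat first, rinse three times, and label all seedlings in identical donor-free solution, piloting the timing. Because the evidence is limited and comes from nematode plates, also test compatibility without tissue, generating superoxide with xanthine and xanthine oxidase. Divide the fluorescence of dye with donor by that of dye with vehicle, after subtracting their respective dye-free blanks. A ratio reliably below one means the reagents should not share a solution.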